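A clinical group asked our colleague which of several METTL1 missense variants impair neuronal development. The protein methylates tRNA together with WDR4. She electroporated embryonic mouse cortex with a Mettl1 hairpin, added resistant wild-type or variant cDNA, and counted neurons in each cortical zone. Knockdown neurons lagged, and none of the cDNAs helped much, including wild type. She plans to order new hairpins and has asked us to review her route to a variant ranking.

The ranking needs a working wild-type rescue, and the first thing to try is METTL1 together with WDR4. A subunit expressed from a plasmid can exceed the available supply of its partner, even though that partner was never knocked down. The unpaired protein may be inactive or unstable. Her result therefore does not establish that the hairpin is off-target, and new hairpins could lead to the same dead end.

We recommend this order of work.

1. Express METTL1 with and without WDR4, and blot soluble and total protein. Better solubility or stability with WDR4 would warn against adding METTL1 alone.
2. Repeat the knockdown with empty vector, resistant METTL1, WDR4, or both, beside a non-targeting control. Use promoters active in the same cells at the same stage. Include WDR4 and the pair without knockdown to catch overexpression effects.
3. Score positions about four days later, since delays can disappear after birth. Compare every rescue with both knockdown and control. Recovery with only the pair supports a specific, partner-dependent defect.
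4. Vary the METTL1 dose with WDR4 present, and keep the lowest that rescues fully. Use small increments, because modest changes can matter.
5. Check that Wdr4 knockdown causes a similar lag. To learn whether methylation is required, substitute catalytically inactive METTL1 in the pair.
6. Once wild type rescues, test each variant with WDR4, at protein levels comparable to wild type.
7. Measure each variant's solubility and enzymatic activity separately. Forced co-expression can conceal poor stability, so a variant that rescues should not be reported as benign on that basis.

This advice rests on limited evidence from another complex, and partner shortage in neurons is an inferred explanation. The first three steps will show whether it applies here. If a well-expressed pair fails across doses, she will have much better grounds for replacing the hairpin.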